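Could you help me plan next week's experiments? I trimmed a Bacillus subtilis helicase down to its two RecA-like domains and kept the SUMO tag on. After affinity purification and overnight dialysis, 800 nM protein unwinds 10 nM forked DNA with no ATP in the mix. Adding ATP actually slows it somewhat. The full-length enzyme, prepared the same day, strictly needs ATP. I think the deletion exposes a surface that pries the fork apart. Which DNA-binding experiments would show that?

Hold the binding experiments until you know whether the core brought its own nucleotide. At one per subunit, your reaction would contain 80 nucleotides per fork. A shortened construct may retain nucleotide overnight while its parent does not, and slowing by ATP does not rule this out.

Start by measuring A260/A280 for both stocks against their dialysis buffers. A core near 1 beside a parent near 0.6 would be suspicious.

Save some core, and dialyze the remainder through fresh buffer changes until its ratio stops falling, at around 0.6. Look for nucleic acid if it remains high. Check integrity by SDS-PAGE.

Your key experiment is then saved versus redialyzed core, both at 800 nM, each plus and minus ATP. A newly acquired ATP requirement supports carryover, whereas complete inactivity suggests damage. Precedent is slim, so let this comparison guide you.

Also prepare the core's Walker A lysine-to-alanine mutant identically, since an inactive mutant argues against contaminating enzymes, and inspect the reaction products on a gel. If unwinding outlasts depletion or mutation, your melting idea and a nuclease both deserve testing.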